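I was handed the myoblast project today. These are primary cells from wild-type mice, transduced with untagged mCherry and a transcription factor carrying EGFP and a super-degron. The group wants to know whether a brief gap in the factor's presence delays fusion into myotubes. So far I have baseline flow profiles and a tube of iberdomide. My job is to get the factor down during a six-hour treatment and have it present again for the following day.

Most people would reach for 1 μM to compensate for mouse cereblon, then wash well. But with tagged EGFP, 0.1–1 μM gives a rise 3 h after washout that reverses by 6 h, even with another wash. My brief gap could become a long one without my noticing.

I'll center the pilot on 10 nM instead. That clears the reporter nearly as fast, and about seven tenths of it returns within 3 h and remains at 24 h. Those figures describe EGFP in cell lines, so I must check both loss and return for this factor in myoblasts.

I need wells at 1, 3, 10 and 30 nM, all rinsed after six hours, plus rinsed vehicle and continuous-drug controls. I'll sample beforehand and at 0, 3, 6 and 24 h after rinsing. From geometric means in red cells, I'll compute (EGFP − background)/mCherry as a fraction of vehicle.

I want the smallest dose that removes enough factor without a downturn after 3 h. If I see one, I'll dilute further before touching the wash procedure.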